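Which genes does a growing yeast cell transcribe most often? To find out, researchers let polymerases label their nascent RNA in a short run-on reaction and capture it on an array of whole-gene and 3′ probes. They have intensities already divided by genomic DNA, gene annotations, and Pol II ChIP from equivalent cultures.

A quick ranking would place short genes too high, even with the step between probe types removed. Run-on's length trend combines biology with a labeling artifact that DNA normalization misses. ChIP skips that labeling, so, assuming its gentler trend is genuine, the difference isolates the artifact.

Accordingly, z-score both log2 datasets and fit lowess curves against ORF length within each probe type. Using run-on's log2 mean and SD, calculate:

corrected log2 rate = [run-on z − (run-on curve − ChIP curve)] × SD + mean

Only one platform supports this, so first check that your curves differ.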